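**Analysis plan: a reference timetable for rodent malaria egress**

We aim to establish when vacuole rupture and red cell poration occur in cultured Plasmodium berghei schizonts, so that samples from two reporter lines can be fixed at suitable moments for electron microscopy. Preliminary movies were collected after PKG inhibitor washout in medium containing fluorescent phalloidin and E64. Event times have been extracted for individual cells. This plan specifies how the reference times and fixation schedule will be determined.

Times recorded under E64 include any delay that the drug imposes on the steps it allows. In P. falciparum, vacuole rupture and poration can come roughly twice as late, and differences between lines can be obscured. A schedule drawn from our preliminary movies could therefore miss both events in untreated cells.

All reference times will come from new E64-free recordings, and the old values will not be rescaled. Both lines will undergo equal arrest, with filming starting at a fixed early time after washout. A pilot without E64, extended until events level off, will determine the recording window and fixation times.

We will score vacuole rupture by DIC and poration by phalloidin entry, taking host rupture as an upper bound when entry is missed. Events preceding the first frame will be retained as left-censored, and the fraction never rupturing will be reported.

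Evidence from different laboratories is mixed, and this species may behave differently. A separate E64 arm will therefore test, across independent preparations, whether the drug shifts either event or alters the gap between lines.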